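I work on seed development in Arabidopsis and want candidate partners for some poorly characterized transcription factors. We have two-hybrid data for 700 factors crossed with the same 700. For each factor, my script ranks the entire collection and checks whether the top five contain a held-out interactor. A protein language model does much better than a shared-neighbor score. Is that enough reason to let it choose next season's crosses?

Not yet, because ranking the entire collection lets each factor nominate itself. Many transcription factors homodimerize, and self-pairs are generally much likelier to be positive than other pairs. A model that puts the query first can earn frequent successes without identifying any other factor.

Count the self-pairs in both methods' top fives and among their hits. Then remove each factor and its training partners from its own row, delete homodimers from the held-out positives, and take five candidates again. Recalculate your success rate, precision and area under the precision-recall curve. I cannot predict how much the language model will drop, if at all, but this rerun will tell you.

Assess the diagonal separately against random self-pairs and self-pairs ranked by training degree. Also compare the masked rankings with a degree-product baseline, since a few highly connected families may supply most hits.

Let the off-diagonal winner choose your crosses, and include positive and random reference pairs. Confirming the original lists would not settle this, as true homodimers would confirm too.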